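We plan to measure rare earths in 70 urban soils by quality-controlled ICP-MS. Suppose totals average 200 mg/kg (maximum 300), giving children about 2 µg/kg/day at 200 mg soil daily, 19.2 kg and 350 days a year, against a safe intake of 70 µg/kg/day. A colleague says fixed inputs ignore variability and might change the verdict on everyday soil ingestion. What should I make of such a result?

Let's check the dose first. Swallowing 200 mg of soil at 200 mg/kg delivers 40 µg a day. We divide by 19.2 kg and multiply by 350/365 to get 2.0 µg/kg/day, which is 35 times below the limit. Our highest soil gives 3.0, about 23 times below.

Your colleague is right that children vary, so how far must we push the inputs? Exposure frequency can rise by only 4%, and 200 mg a day is already a high-end everyday intake. If we take a 10 kg toddler, the highest soil and exposure every day, we get 6 µg/kg/day. Even at 1 g of soil daily we reach only 30. That toddler would need about 2.3 g every day to hit the limit, which is pica, a separate scenario.

Next we ask whether the method suits this material. The ingestion calculation was built for contaminated soils, and it assumes that the soil we analyse resembles what children swallow and that the element is absorbed no better than in the exposure behind the limit. Fine particles that stick to hands can be richer in rare earths, and resistant minerals can survive acid digestion. However, these effects might roughly double the concentration, whereas we need more than tenfold even for our toddler at ordinary intake. Grains that resist hot acid will also release little in the gut, and mineral-bound rare earths are poorly absorbed, so using totals is probably conservative.

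We can therefore take the result as it stands: everyday ingestion of these soils gives rare earth doses well below the stated safe intake, with a hazard quotient of about 0.03 on average and 0.04 at the maximum. A probabilistic analysis would describe the spread, but it would not plausibly reverse that verdict.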